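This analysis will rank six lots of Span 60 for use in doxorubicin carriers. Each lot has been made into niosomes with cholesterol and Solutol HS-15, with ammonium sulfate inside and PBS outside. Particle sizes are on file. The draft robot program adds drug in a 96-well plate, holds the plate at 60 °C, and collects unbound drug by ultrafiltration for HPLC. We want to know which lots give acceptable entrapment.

A ranking from this program could reject good lots, because heat appears to drain the gradient that pulls doxorubicin into these niosomes. We will instead load for an hour in darkness at room temperature, after exchanging into 0.1 M Tris, pH 9.0. That buffer should roughly double entrapment relative to PBS. Percent entrapment will be 100 × (1 − filtrate concentration/total concentration). Each lot will include vesicles with Tris on both sides, since some uptake needs no gradient. Vesicle-free wells will reveal precipitation or filter losses. Because the temperature evidence is limited, a matching heated plate will check it.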